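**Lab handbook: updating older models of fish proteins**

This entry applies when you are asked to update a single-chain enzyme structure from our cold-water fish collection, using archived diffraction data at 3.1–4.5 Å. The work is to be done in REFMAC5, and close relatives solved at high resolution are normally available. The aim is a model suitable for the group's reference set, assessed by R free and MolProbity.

A hurried run with riding hydrogens left on usually gives an R free about half a percentage point higher than necessary for these structures, even though the hydrogens add no refined parameters.

1. Enter MAKE HYDROGEN NO to avoid that penalty, and add TWIN if the data are twinned.
2. Leave weighting on automatic, because manual tuning usually does slightly worse.
3. Pick a high-resolution relative with at least 75% coverage and preferably over 85% identity. Those at 75–85% identity usually lose to jelly-body restraints alone.
4. Prepare ProSMART restraints using `-restrain_all -side -sigmatype 0`. Apply them for 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
5. Separately, refine that output for 20 cycles with RIDG DIST SIGM 0.01 and no external restraints. This order yields the lowest R free more often than simultaneous use.
6. Compare alternative restraint protocols in LORESTR, since none wins for most structures. File the model with the lowest Q-score, which accounts for both R free and MolProbity percentile.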